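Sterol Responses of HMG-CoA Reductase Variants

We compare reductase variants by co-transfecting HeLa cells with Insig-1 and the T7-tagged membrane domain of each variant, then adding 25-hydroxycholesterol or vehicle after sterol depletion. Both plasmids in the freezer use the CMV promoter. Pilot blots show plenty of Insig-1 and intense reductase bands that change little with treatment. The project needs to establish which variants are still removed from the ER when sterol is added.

1. Move the reductase to a weaker promoter, such as SFFV U3, and verify expression. Leave Insig-1 under CMV. This choice matters most: an overproduced substrate can bind its effector and still survive, probably because the cell has too few ubiquitination and extraction factors. More Insig-1 would not supply them.

2. Establish the reductase dose while Insig-1 is held fixed. Begin with 50 to 500 ng per well in six-well plates, balanced with empty vector, and retain the smallest amount that quantifies reliably. Using less CMV plasmid may help, but can leave individual cells overburdened.

3. Only now vary Insig-1. Pick a dose that preserves the vehicle-treated band, because loss before treatment leaves little response to measure. Excess effector can also make resistant variants appear sensitive.

4. Transfect parallel wells with an unrelated T7-tagged protein in the reductase's vector, to correct for general effects of treatment. Calculate fraction remaining = (reductase with sterol / reductase with vehicle) / (control with sterol / control with vehicle).

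5. Plot that fraction against reductase expression. If it declines as expression is reduced, the upper doses were concealing the response, so use the low range where it is steady. Always include the wild-type domain. Unless it responds, no variant can be scored as resistant.

6. Follow up with a pulse-chase, since a weaker band alone does not distinguish faster destruction from slower synthesis.

7. Reserve the CMV reductase plasmids for co-immunoprecipitation. A backlog helps preserve complexes with Insig-1, but recovering those complexes does not show degradation.

These amounts are starting points. The case for changing promoters is qualitative and comes from a different effector and substrate family in HeLa cells, with saturation inferred. Some CMV-driven substrates are degraded efficiently, so the freezer stocks may stay in use if they satisfy step 5.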